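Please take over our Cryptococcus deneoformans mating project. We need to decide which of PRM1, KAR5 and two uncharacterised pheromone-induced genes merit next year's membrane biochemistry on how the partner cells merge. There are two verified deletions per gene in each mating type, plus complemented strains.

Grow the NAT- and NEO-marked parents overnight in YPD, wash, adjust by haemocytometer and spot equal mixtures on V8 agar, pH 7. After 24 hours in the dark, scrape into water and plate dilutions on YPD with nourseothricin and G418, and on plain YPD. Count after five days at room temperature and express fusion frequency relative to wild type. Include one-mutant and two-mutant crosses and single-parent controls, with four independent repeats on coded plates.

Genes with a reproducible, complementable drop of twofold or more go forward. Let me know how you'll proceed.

Thank you for the handover. I have started from what a doubly resistant colony requires: the partners must signal, make contact and merge, and the product must then keep both markers through many divisions. Your biochemistry concerns only the merger, but a failure at any of these steps lowers the count.

Several alternative explanations are already covered. Single-parent controls reveal spontaneous resistance, plain YPD exposes major viability differences, and independent deletions with complementation address unrelated mutations. Two-mutant crosses catch genes for which one partner's copy is enough. Unfused parents are unlikely to rescue each other on selection, because both resistance enzymes act inside the cell.

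The more serious risk comes after merger. Kar5 is a conserved nuclear fusion protein, so its mutants could join their plasma membranes normally yet fail to form stable diploids. Room temperature may allow dikaryons to grow, and Cryptococcus can postpone nuclear fusion until the basidium, which softens this concern. However, we cannot assume that C. deneoformans products with separate nuclei form colonies as efficiently as those whose nuclei fuse early. If the nuclei segregate into buds, each daughter is sensitive to one drug. The resulting drop could exceed twofold, reproduce well and complement fully, with no defect in cell merger at all. Either uncharacterised gene could behave similarly, or act earlier in partner recognition.

I will therefore run the crosses as written, with one addition before any gene goes forward. For each hit, I will label the parents with different cytoplasmic fluorescent proteins and score mixing among contacting mating pairs from V8, alongside wild-type and complemented crosses. Pairs that meet but remain unmixed would support membrane work, whereas normal mixing with few colonies would point to a later defect. I am fairly confident that colony counts alone risk selecting the wrong gene, particularly KAR5, though I am unsure how large its drop will be.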